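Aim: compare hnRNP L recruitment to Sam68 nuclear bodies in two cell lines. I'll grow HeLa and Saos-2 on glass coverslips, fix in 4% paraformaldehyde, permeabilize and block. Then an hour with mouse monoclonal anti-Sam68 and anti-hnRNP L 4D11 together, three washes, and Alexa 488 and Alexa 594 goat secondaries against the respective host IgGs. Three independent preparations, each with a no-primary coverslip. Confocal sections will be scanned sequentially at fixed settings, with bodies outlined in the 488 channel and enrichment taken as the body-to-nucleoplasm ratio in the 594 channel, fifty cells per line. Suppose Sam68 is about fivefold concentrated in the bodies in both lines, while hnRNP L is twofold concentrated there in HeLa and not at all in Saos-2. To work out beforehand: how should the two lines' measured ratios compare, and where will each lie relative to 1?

The ratios depend on what the 594 secondary actually binds. Your anti-Sam68 is a mouse monoclonal, and so is 4D11. Secondaries against the respective host IgGs are therefore both anti-mouse, and each will label both primaries. Both channels will show a mixture of Sam68 and hnRNP L. Sequential scanning should make optical bleed-through minor, but it cannot separate antibodies carrying both dyes, and the no-primary coverslip will look reassuringly clean.

The measured ratio will be a weighted average of the two true enrichments. If Sam68 supplies a fraction f of the nucleoplasmic 594 signal, HeLa will read 5f + 2(1 − f), and Saos-2 will read 5f + (1 − f). As a rough illustration, equal contributions give 3.5 and 3. Even if Sam68 supplies only a fifth, you get 2.6 and 1.8. For Saos-2 to stay below 1.1, Sam68 would have to contribute under 2.5%, which is implausible for a primary that stains well enough to outline the bodies.

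Expect both lines to lie clearly above 1, with HeLa between 2 and 5 and Saos-2 between 1 and 5. HeLa should be somewhat higher if the staining proportions are similar, but the gap will be compressed, and different relative protein abundances could erase or reverse it. Saos-2 will appear to recruit hnRNP L when it does not.

Before running this, switch to a rabbit anti-Sam68 with cross-adsorbed anti-rabbit and anti-mouse secondaries, or use directly labelled primaries. Subclass-specific secondaries would also work if your two monoclonals differ in subclass. Include each primary alone with both secondaries to confirm that the other channel stays dark. You should then recover about 2 in HeLa and 1 in Saos-2.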